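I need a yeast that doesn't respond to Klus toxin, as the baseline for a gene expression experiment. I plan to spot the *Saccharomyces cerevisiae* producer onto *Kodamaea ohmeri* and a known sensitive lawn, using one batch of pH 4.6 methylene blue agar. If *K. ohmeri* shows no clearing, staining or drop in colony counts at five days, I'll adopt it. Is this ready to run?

Most people would ask whether the toxin is active on your agar, but your sensitive lawn will settle that. My concern is that your three criteria are close to being one criterion. When checks have the same blind spot, passing them all feels much safer than it is. An engineered mouse can carry an unwanted normal gene copy and still pass both blotting and sequencing, because its other chromosome gives the normal signal in either test.

Your checks all register dead or inhibited cells. A yeast that reacts while staying alive would pass, and using it as your baseline could subtract away real toxin responses.

That is a live possibility, because a strain of this species answers Klus producers with a late, raised white halo enriched in elongated cells, despite all three negatives. So amend the plan. Cure some producer on rich medium with about 5 µM cycloheximide, and confirm that both its toxin-encoding satellite RNA and its killing activity are gone. Spot it alongside the original. Read beyond day five, trying every two days for two weeks, as timing isn't established. Then compare the proportion of elongated cells beside each spot and in distant lawn. If only the original induces elongation, choose another baseline.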